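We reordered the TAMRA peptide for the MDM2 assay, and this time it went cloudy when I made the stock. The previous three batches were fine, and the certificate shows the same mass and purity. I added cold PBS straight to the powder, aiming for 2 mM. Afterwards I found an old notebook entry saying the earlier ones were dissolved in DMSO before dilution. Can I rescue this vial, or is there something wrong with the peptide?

The peptide is probably fine. TAMRA and the hydrophobic MDM2-binding residues make it poorly soluble, so cold PBS at 2 mM most likely aggregated it.

1. Add DMSO to about 50%, warm to room temperature and bath sonicate for five minutes, protected from light.
2. If it stays cloudy, lyophilize a fresh dilution of it in water and redissolve in neat DMSO. Residual salts may not dissolve.
3. Spin it. A strongly pink pellet means peptide remains undissolved.
4. Measure the supernatant's concentration in buffer near 555 nm, using the supplier's extinction coefficient.
5. Run an MDM2 titration. If the Kd and free polarization match earlier batches, aliquot and use it.

High free polarization suggests lingering aggregates. If that persists, reorder and dissolve in DMSO first.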